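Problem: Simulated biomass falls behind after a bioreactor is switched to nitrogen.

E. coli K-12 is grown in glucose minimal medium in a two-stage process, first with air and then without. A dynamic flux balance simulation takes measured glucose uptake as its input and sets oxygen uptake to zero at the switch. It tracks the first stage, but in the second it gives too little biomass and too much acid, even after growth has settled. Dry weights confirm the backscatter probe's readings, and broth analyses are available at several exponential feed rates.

Likely cause: The second stage is still paying the first stage's ATP maintenance. This flux is J = NGAM + GAM × μ, where μ is growth rate, NGAM is the non-growth-associated cost and GAM is the growth-associated cost. Because J is fitted as a residual, it probably includes ATP from overestimated respiratory efficiency. It is about 70 mmol/gDW/h in fast aerobic growth, but only about 20, and nearly flat, in fermentation. Fast anaerobic growth is overcharged roughly threefold, although the error shrinks and may reverse at slow growth.

Remedy: Give the nitrogen stage its own parameters.

1. Calculate growth, glucose uptake and secretion rates from settled anaerobic intervals at several growth rates. Reserve acetate, ethanol and formate for validation.
2. For each interval, close oxygen uptake and fix growth and succinate secretion as measured. Enter measured biomass composition if you have it.
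3. Remove the old maintenance costs, then adjust J until minimum glucose uptake equals the observed uptake.
4. Regress J on μ, leaving both slope and intercept free. Accept a slope near zero. Scaling down the aerobic line would preserve its wrong shape.
5. Use the intercept as the maintenance reaction's lower bound and the slope as GAM in the biomass reaction. Edit ATP, water, ADP, phosphate and protons together, sparing building-block ATP.

If no intervals are usable, try GAM near zero and NGAM near 20 mmol/gDW/h, and vary both. This includes protein polymerization, so do not add the old GAM. Distrust this shortcut at low feeds, since maintenance alone consumes roughly 8 mmol glucose/gDW/h.

Verification: Findings differ among laboratories, so test the revised model against the reserved rates. Fermentative ATP production should also roughly equal precursor costs plus four ATP per polymerized amino acid, together about 35 mmol/gDW/h in fast growth. A large surplus suggests maintenance is still inflated. Refit for another organism, substrate or growth limitation, or for anaerobic respiration.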